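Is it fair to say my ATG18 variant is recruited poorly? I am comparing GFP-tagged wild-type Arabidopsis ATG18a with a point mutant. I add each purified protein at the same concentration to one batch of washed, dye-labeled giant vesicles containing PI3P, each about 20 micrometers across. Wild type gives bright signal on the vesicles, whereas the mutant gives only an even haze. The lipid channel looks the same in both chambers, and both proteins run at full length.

Your membranes are preformed, large and visible in their own channel, so you know exactly where bound protein would appear. Yes, you can read this as reduced recruitment.

Diffuse autophagy markers are ambiguous inside cells because the structure being imaged must itself assemble and grow. If that process stalls, protein may remain attached to many tiny membranes without producing a detectable spot. Locating such a block takes membrane fractionation and a separate ATG8 lipidation measurement. Your vesicles need no growth to be seen, and they remain intact with either protein, so imaging answers your question directly.

Go ahead with ordinary rim measurements. Select vesicles using only the lipid channel, and image their equators with identical, unsaturated settings. Measure GFP along each rim, subtract the local contribution from free protein, and divide the mutant's mean by the wild-type mean. Repeat with independent preparations, using vesicles without PI3P as the baseline. You can then report that the mutation impairs recruitment to these vesicles at the concentration tested.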